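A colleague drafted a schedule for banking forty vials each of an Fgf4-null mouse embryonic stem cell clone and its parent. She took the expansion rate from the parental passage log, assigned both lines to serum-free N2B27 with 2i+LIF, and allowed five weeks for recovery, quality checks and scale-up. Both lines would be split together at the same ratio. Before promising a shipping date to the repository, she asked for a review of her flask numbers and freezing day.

The medium needs changing before the date can be trusted. Fgf4-null cells can proliferate far more slowly than their parent during prolonged serum-free culture in 2i+LIF, even though MEK is inhibited in both. Splitting at the parental ratio would then thin the mutant further at each passage and leave the bank short.

She should grow the mutant on fibronectin with 10% fetal bovine serum from the start, retaining 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The parent can stay as planned. The sheet shipped with the vials should give this recipe and tell recipients to withdraw serum at least one day before experiments.

Serum may not restore the whole parental rate, so flask numbers must come from recent mutant counts. If F is cells harvested divided by cells seeded, obtaining N cells after k passages requires seeding at least N/F^k.

This advice rests on one laboratory's experience without reported growth curves. She should track cumulative doublings and confirm the shipping date only as the final expansion approaches.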